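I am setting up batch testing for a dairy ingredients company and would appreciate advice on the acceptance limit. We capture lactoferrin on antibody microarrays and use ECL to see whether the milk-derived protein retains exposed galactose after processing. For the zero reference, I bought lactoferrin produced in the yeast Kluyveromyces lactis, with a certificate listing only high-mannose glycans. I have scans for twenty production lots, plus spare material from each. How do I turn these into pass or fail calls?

Make your zero reference by digesting the milk lactoferrin with β1-4-galactosidase. Yeast protein lacking detectable galactose can still bind ECL, even outshining galactosylated protein, so your purchased reference could make good lots fail. Verify galactose removal independently, confirm equal capture, and investigate any digested wells that remain well above buffer. Pass lots that exceed the digested replicates' mean plus three standard deviations and lose signal compared with a mock digest. Findings are mixed across laboratories and may not extend to your yeast, so measure that reference against buffer-only spots yourself.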